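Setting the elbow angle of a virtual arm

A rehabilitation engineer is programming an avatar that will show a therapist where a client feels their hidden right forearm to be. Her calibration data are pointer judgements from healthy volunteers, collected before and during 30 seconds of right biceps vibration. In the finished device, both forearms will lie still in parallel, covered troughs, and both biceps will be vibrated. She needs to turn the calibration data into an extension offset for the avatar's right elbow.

Recalibrate with both biceps vibrating in the parallel troughs before fixing the offset. Copying the one-arm value assumes that a judgement of the right arm depends on that arm alone. When the forearms are aligned, however, vibrating the other biceps removes roughly a fifth of the illusion, probably because the brain partly uses the difference between their spindle signals. The avatar would show about 2–3° too much extension.

Begin each trial with a three-second contraction of both arms' flexors at 30–50% effort, at the test angle. Take a baseline judgement, vibrate at 70–80 Hz and about 1 mm for 30 seconds, and take another with the vibrators running. With angles measured above horizontal, the offset is the baseline minus the vibrated judgement. Average at least three trials, letting the baseline recover between them.

Alternatively, turn the left trough outward about 90° at the same elevation, where the existing calibration should nearly hold. The expected correction rests on limited evidence from young men's right arms, so measure it in the intended users.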